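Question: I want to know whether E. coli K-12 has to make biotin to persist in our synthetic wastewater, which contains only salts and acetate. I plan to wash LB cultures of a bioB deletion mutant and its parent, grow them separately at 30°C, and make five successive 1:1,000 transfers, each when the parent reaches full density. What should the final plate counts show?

Best answer: Moving well-fed cells into a test always raises the question of how long their past stays with them. Heart fibroblasts, for example, respond weakly to a hormone after days of sparse culture, for unknown reasons. With a cofactor mutant, the concern is that a supply picked up in broth could support normal growth and make synthesis seem optional.

That requires the assay to end before division has diluted the supply. Each of your transfers allows about ten doublings, making about fifty altogether, and even a thousandfold excess of biotin would cover only ten.

Expect the parent to persist and the mutant to fall below detection. Start from washed LB cultures as planned, transfer both strains on the same schedule, and plate the last cultures on LB agar.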